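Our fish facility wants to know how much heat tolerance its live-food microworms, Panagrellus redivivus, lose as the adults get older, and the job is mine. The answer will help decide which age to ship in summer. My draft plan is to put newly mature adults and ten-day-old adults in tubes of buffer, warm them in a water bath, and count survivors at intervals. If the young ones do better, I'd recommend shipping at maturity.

Thinking it over, two ages can't tell me whether the hardiest worms lie between them. Nematode stress resistance can increase well into adulthood. In C. elegans aged at 25°C on FUdR, survival in liquid at 42°C can improve until about day 6. Yet day 1 is a good baseline for worms aged at 20°C and heated on plates at 37°C. Results also differ from lab to lab, so for microworms in my tubes I'll treat the best age as unknown and measure it.

I'll stagger cohorts to reach adult days 1, 3, 5, 8 and 10 together at the facility's culture temperature, keeping adults apart from their offspring. Each age gets at least three independent batches of 20 worms. I'll score heat survival hourly, compare the curves by repeated measures ANOVA, and run peroxide in parallel to see whether the ranking is specific to heat.

Each stressor's decline will be counted from its own maximum. For shipping, I'll recommend the age that survives heat best and report how far day 10 falls below it.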